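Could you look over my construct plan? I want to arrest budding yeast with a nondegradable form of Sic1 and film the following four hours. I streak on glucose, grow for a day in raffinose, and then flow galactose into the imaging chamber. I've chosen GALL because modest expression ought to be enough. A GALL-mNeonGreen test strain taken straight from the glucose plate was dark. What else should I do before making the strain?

Your dark cells came from glucose, but your experimental cells will spend a day in raffinose. There they lose Mig1 repression and rely on Gal80, which controls GALL incompletely, probably because the truncation removed one of two neighboring Gal4 sites. Nondegradable Sic1 could build up before filming starts.

I would switch to one integrated copy of full-length GAL1. It is tighter in raffinose despite being some 50 times stronger in galactose. GALL also fluctuates and fades after about 90 minutes, which suits a four-hour movie poorly.

First, compare both promoters driving degron-free mNeonGreen at verified single copy. Image them at steady state in raffinose, subtract unlabeled cells from the same medium, and divide by background-corrected, fully induced GAL1. Next, check response speed and uniformity with a destabilized reporter.

Keep the finished Sic1 strain on glucose. Count arrested cells when raffinose growth ends and after four hours in a chamber without galactose. If too many arrest, shorten the preculture. If induction gives excess Sic1, test a shorter galactose pulse.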